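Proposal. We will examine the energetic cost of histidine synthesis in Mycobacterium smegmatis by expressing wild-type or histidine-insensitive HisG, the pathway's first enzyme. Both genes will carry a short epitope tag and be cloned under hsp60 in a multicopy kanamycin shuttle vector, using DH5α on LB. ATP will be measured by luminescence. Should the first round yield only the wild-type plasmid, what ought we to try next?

Review. The contingency should recognise that the experiment effectively begins in the cloning strain, where the promoter is already on and the variant enzyme has no restraint. Where a construct imposes a metabolic cost, propagation can weed out its functional copies. Repeating the procedure simply repeats that selection.

In your case, E. coli could be spending ATP and phosphoribosyl pyrophosphate on histidine that it doesn't need. Success with the wild type would argue against bad vector or cells, so buying fresh ones would probably waste time. A rare mutant clone might also be inactive, making the pathway seem cost-free.

I am extrapolating from sparse evidence on another enzyme. Feedback-resistant mycobacterial trpE driven by hsp60 can fail entirely in DH5α, probably because it is toxic, yet be recovered directly in BCG. Rich medium should not be assumed protective, and whether cooler growth or fewer copies would help is unknown.

I would make the next step direct electroporation of a desalted, directional ligation into M. smegmatis. Prepare those cells in advance, plate the full recovery on 25 µg/mL kanamycin, and allow three to five days. If E. coli is the obstacle, intact variants should appear. Find them by junction PCR, and confirm the promoter and entire insert by amplicon sequencing.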